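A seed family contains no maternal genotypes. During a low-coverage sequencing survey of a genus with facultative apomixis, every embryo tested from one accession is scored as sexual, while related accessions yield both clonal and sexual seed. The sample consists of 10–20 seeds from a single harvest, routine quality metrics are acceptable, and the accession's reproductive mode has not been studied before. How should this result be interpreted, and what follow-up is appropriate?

The accession is most likely sexual, or predominantly so. This is unremarkable in genera with facultative apomixis, where sexual diploids often occur alongside apomictic polyploids. Report it as "no apomixis detected", since zero clonal embryos still allows a rate of about 26% with 10 seeds, or 14% with 20 (one-sided 95% limits).

First, use the existing data to exclude a wrong maternal reference, which would make clonal seed look sexual. Sexual siblings should differ from one another, with maternal alleles segregating. If they match each other as closely as technical replicates do, resample the mother. Either way, her leaf DNA, prepared like the embryos and run at their depth, should score as clonal. If it fails, suspect the reference or the threshold. Some genotypes mismatch their own DNA enough to fail a cutoff that suits their relatives, so if the reference is right, reset the cutoff from her own replicates and rescore.

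Next, measure her ploidy by flow cytometry against a relative with a known chromosome count. Diploidy would strongly support sexuality and is usually enough for a survey.

If she is polyploid, or the claim matters, run a flow cytometric seed screen on 60 to 100 seeds, ideally across several plants and two harvests, since apomixis can vary with conditions. Sexual seeds typically have an embryo to endosperm ratio of 2:3, while apomictic seeds commonly give 2:4, 2:5 or 2:6. Include known sexual and apomictic controls, because embryo sac type affects these ratios. Finding no apomictic seeds among 100 puts the rate below about 3%.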